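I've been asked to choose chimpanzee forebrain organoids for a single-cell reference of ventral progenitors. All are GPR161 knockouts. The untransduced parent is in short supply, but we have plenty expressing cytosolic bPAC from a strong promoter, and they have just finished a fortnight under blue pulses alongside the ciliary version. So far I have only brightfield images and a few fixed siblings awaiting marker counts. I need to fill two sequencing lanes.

The plentiful ones tempt me because their cyclase sits outside the cilium, but I have to count them as treated. In human GPR161-null organoids, prolonged cAMP elevation suppresses ventral fate whether it comes from cytosolic bPAC, ciliary bPAC or forskolin. I could spend both lanes on tissue depleted of the cells I want. I'll use the parent and skip both lit bPAC lines. The human evidence is thin and chimpanzee tissue may differ, so I'll count NKX2.1- and NKX2.2-positive cells in the fixed siblings before dissociating anything.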